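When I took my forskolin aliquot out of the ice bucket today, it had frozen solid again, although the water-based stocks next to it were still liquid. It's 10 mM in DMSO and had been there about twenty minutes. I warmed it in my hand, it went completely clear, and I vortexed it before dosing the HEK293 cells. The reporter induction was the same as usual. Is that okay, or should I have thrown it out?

That's fine, and there was no need to throw it out. DMSO freezes at about 18.5 °C, so it normally goes solid on ice while aqueous stocks stay liquid. Forskolin is stable in DMSO and tolerates an extra freeze and thaw well. Warming it until clear and vortexing was exactly right, and your usual reporter induction confirms that it worked, so keep both the data and the aliquot.

For next time, a few habits make it easier to handle:

- Leave the working aliquot in a rack at room temperature while you dose, then return it to minus 20 °C. A few hours on the bench is fine.
- Thaw it completely and mix before pipetting, because the liquid in a partly frozen tube can have a different concentration from the whole stock. A quick spin recovers anything in the cap.
- Let it reach room temperature before opening, and recap it promptly, since DMSO absorbs water and that lowers forskolin's solubility.

If it is ever slow to clear, or solidifies on the bench in a chilly lab, give it a minute or two at 37 °C and vortex again. Your other DMSO stocks will freeze on ice too, and most can sit in the same rack while you work.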